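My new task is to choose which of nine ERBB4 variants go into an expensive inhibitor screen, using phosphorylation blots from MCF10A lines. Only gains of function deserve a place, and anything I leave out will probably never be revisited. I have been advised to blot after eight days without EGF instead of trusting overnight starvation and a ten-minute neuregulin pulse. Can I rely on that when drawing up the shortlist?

Yes, in MCF10A it reveals activating variants that the pulse misses. S303F, E452K and L798R tie with wild type after ten minutes but exceed it after the eight days, with or without neuregulin. All three also drive more growth when neuregulin is present. A shortlist based on the pulse would lose them, so any tie in that assay stays undetermined.

The known increase is relative to actin and may partly reflect extra receptor. I therefore need total ERBB4 on the blot, as well as phospho-ERBB4 and actin, so that I can compare phospho/total ratios.

I will take early, matched passages of the nine lines, wild type and S303F through eight days in EGF-free medium with 10% serum, with and without 50 ng/mL neuregulin-1β. Growth plates will run alongside.

Provided S303F stands out, variants showing no difference will be held in reserve as "not detected in this model". The screen places will go to variants that exceed wild type, starting with those that have both a higher ratio and more growth.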